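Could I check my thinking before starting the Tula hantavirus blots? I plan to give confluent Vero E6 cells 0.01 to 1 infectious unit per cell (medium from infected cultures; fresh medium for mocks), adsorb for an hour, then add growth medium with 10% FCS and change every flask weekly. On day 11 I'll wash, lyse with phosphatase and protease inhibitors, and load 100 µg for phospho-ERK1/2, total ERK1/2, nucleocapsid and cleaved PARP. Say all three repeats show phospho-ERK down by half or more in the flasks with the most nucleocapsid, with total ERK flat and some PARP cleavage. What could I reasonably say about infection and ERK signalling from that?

The obvious reading is that infection lowers ERK phosphorylation, since total ERK holds steady. Your mocks get fresh medium, though, so could cytokines in the inoculum, or particles simply binding, do the same? They would have to keep halving phospho-ERK for eleven days, through dilution, a complete medium change and fresh serum. Such signals usually fade within hours to a day or two, while abundant nucleocapsid that late reflects replication, so carryover isn't a credible explanation.

I'd keep the straightforward reading. You could say that established Tula virus infection reduces ERK1/2 phosphorylation in Vero E6 cultures, by half or more in the most heavily infected, with unchanged ERK abundance and accompanying PARP cleavage consistent with apoptosis.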